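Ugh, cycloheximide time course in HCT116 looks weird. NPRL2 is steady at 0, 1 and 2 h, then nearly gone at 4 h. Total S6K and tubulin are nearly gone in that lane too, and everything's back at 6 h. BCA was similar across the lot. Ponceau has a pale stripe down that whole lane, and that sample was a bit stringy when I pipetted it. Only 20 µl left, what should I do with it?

Shear it and rerun it. The stringiness is almost certainly genomic DNA, which probably kept much of the sample from getting into the well. With Ponceau and tubulin down too, that lane tells you nothing about NPRL2 turnover.

- If it's already in sample buffer, sonicate the closed tube in a bath for about 5 minutes, then heat at 95°C for 5 minutes. Avoid probes and needles, which would lose too much of your 20 µl.
- If it's still in RIPA or a milder buffer, add about 0.5 µl Benzonase and MgCl2 to 2 mM above any EDTA. Leave it on ice for 20 to 30 minutes, then add sample buffer and heat.

Once it pipettes freely, spin at top speed for 5 minutes. Load about half beside equal protein amounts of the other time points, keeping the rest for a second try.

Check the Ponceau before using any antibody. If the lane is still pale, Coomassie stain the transferred gel. Extra protein left in that lane points to poor transfer, while an empty lane suggests underloading, since viscous lysate can also throw off the BCA.

If you can't rescue it, omit that point, note why, and include 4 h in the next replicate, shearing all the lysates before the BCA. Your other lanes suggest NPRL2 is fairly stable over 6 h. Tagged, overexpressed NPRL2 can turn over quickly, and while the endogenous protein may last longer, it is hard to detect, so confirm that your band drops with knockdown if you haven't already.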